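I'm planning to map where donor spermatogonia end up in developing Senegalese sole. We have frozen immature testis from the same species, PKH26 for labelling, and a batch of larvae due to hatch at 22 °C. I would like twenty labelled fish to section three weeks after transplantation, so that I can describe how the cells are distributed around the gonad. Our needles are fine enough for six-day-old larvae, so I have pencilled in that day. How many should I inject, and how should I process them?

Move the injections to the onset of metamorphosis, about 10 days after hatching and 5.2 mm at your temperature. Your map depends on having enough labelled fish, and roughly a quarter of larvae injected then carry label three weeks later. Day 6 gives less than half that rate, as does waiting until day 16 or 20.

1. Allow five larvae per positive wanted, which means about 100 for your twenty fish.
2. Watch the batch as day 10 approaches, and thaw, dissociate and label the cells when metamorphosis begins.
3. Anaesthetise larvae for one minute in 75 mg/L MS-222 in seawater, then inject about 13 nL intraperitoneally through a 40–60 µm needle opening.
4. Rear them at 20 °C alongside uninjected siblings. Expect similar survival in both groups.
5. At three weeks, fix in Carnoy's solution to avoid fixative autofluorescence. Divide the number with abdominal label by the number injected, and record survival separately.

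Abdominal label alone does not show entry into the gonad. Section the positives alongside controls, and map label inside and outside the gonad separately.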